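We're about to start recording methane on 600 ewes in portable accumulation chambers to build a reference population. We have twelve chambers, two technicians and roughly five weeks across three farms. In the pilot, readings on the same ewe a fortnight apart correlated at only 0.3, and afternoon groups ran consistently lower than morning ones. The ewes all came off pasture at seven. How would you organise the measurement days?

Stagger the removal from pasture so that every group has the same time off feed, about an hour. Your afternoon drop is most likely fasting.

Run six batches of twelve daily, with 40 to 50 minutes in the chamber. Assuming 200 ewes per farm, that takes three days each, so two rounds a fortnight apart need 18 days, leaving seven for moves and weather. A repeatability of 0.3 is normal for these chambers and makes the repeat worthwhile.

Spread sire groups across batches and chambers, rerandomise for round two, and fit batch within day and farm. Record liveweight, exact times, carbon dioxide, temperature and pressure, and check calibration and seals daily.

If staggering is impractical, gather morning and midday lots from an adjacent paddock, sorted the day before.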